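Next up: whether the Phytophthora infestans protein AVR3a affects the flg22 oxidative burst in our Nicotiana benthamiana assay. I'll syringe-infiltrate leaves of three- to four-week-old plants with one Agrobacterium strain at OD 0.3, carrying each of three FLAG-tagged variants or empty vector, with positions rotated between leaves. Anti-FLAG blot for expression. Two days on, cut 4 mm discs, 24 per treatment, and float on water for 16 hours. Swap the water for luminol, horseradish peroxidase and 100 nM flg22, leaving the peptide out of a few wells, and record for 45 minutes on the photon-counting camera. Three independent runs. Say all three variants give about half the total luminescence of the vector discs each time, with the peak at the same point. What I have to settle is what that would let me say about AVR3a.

Let's follow a leaf cell through the experiment. First its air spaces flood with Agrobacterium, and it senses the bacteria and takes up T-DNA. Over two days it accumulates AVR3a while mounting some defence response, so it is no longer naive. Could that produce our twofold difference? The vector cell meets the same strain at the same density for the same time, and rotation evens out leaf position. Agrobacterium's own flg22 sequence is also poorly recognized by FLS2, so the receptor should remain available. We would need all three constructs to change the bacterial exposure substantially and consistently relative to vector, which is unlikely. The infiltration sets the background on which we measure the effect.

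Next we cut the disc. Cells at the rim respond to the wound, but 16 hours on water lets that subside while the tissue stays alive and responsive. We are now at about 64 hours, when transient expression is normally still strong. Swapping the liquid gives a small disturbance, which the peptide-free wells reveal. Then flg22 binds, the oxidase switches on within minutes, and our 45-minute recording captures the main burst. The unchanged peak time argues against a delayed response being cut off.

Could the AVR3a cell simply be dying? We would need to lose something like half the responsive tissue, which should be noticeable. Ordinary N. benthamiana lacks R3a, the potato receptor that triggers death in response to AVR3a, and making a small tagged protein is unlikely to impose that much burden.

With expression confirmed on the blot, we can say that all three AVR3a variants, transiently expressed in N. benthamiana, reduce the flg22-triggered oxidative burst by about half without shifting its peak. Their sequence differences don't detectably alter that activity under these conditions. Whether AVR3a acts on receptor abundance, signalling or the oxidase remains a separate question.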